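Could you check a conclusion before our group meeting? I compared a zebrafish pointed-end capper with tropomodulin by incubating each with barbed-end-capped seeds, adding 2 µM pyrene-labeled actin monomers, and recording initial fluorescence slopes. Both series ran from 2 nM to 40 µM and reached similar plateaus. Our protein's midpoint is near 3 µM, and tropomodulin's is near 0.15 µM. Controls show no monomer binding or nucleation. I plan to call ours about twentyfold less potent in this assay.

Slopes like yours arise as labeled monomers join the free pointed ends of seeds and become more fluorescent. A capper reduces the number of ends available, so the slope falls as its concentration rises.

A capper can look misleadingly weak when it is judged by filament shrinkage after dilution, since preventing loss can take far more protein than blocking addition. You supplied 2 µM monomers, well above the pointed-end critical concentration of about 0.6 µM. You therefore measured addition directly, and your comparison stands.

Finish the analysis as planned:

1. Divide each slope by that of seeds without the test protein.
2. Fit both series to r = 1 − A·c/(K + c), with r the relative slope, c the concentration, A the maximal fractional inhibition and K the midpoint. Your range brackets both midpoints.
3. Present each K as an apparent dissociation constant, with its uncertainty and the fitted A.

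Your controls already address sequestration and new filament formation. Tell the group that the zebrafish protein is about twentyfold less potent than tropomodulin at inhibiting pointed-end elongation.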